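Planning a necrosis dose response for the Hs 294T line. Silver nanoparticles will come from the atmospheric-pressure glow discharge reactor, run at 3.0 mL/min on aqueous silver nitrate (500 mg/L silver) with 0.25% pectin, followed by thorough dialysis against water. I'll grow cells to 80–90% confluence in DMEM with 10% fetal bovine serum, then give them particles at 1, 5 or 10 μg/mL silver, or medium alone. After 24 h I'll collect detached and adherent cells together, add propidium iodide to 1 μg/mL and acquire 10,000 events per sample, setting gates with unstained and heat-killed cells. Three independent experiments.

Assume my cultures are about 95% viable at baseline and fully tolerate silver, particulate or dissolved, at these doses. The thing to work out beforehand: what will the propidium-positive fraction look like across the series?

With silver itself tolerated, any trend would have to come from something else that the treated wells receive and the medium-only wells don't. The discharge makes peroxide, nitrite and acid, which could kill cells and would not cancel against your control. However, the radicals decay quickly, and the longer-lived products are small enough to leave during thorough dialysis. Any remainder is then diluted into buffered medium containing serum. Killing would take roughly tens of micromolar peroxide or more in the well, implying around millimolar levels in the dialysed stock, which is implausible.

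Pectin does largely stay inside the bag, so it rises with dose, as does the added water. At your starting ratio of five parts pectin to one of silver, the top dose brings roughly 50 μg/mL pectin and 2% water by volume. Even if only half the silver were recovered, those figures would be about 100 μg/mL and 4%. That osmotic change is mild, and about 0.01% of this polysaccharide is unlikely to rupture membranes within a day.

The gating controls also lack particles. Cell-associated silver can raise side scatter, so a tight gate drawn on untreated cells could exclude loaded ones. To create false positives, though, the particles would have to bridge the large fluorescence gap between intact cells and propidium-stained nuclei, which is unlikely at these doses. A generous scatter gate that includes both shrunken dead cells and high-scatter cells is sufficient.

Expect an essentially flat series, with about 5% propidium-positive cells in medium alone and at 1, 5 and 10 μg/mL, or roughly 500 of 10,000 events. Harvesting may add a few percentage points to all groups alike, and the heat-killed control should be almost entirely positive.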